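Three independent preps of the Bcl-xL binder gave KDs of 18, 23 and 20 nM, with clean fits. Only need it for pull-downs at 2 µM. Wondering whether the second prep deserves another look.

No, the second prep is fine. Values of 18, 23 and 20 nM average about 20 nM, with none more than about 13% from the mean, which is very good agreement for independent preps. Ordinary error in measuring protein concentration could account for the whole spread.

It also makes no practical difference. At 2 µM you are roughly 100-fold above the KD, so with binder in excess, you'd expect about 99% of the accessible Bcl-xL to be bound with any of the three. Use whichever you have most of, or pool them if they're in the same buffer.

For the pull-downs, washing will matter more, because a 20 nM complex can dissociate once the free binder is gone. I'd incubate for about an hour at 4 °C, then do three quick, cold washes. Run a beads-only control, or a nonbinding mutant if you have one, and save the input and unbound fractions so you can see where the Bcl-xL went. If you also care about its endogenous partners, lyse in about 1% CHAPS, since Triton and NP-40 can alter interactions within the Bcl-2 family.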